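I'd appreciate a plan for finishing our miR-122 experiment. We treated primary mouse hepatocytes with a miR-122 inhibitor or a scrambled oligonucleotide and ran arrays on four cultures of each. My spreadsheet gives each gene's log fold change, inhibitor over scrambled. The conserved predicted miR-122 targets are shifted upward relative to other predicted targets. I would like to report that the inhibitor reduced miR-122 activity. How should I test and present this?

Your reading is appropriate. High targets mislead when different genes are compared inside one profile. There, low targets suggest an abundant miRNA, but high ones imply no detectably greater scarcity than unshifted ones, and may reflect the long, GC-poor 3′UTRs common in such sets. Your values compare each gene with itself under a control treatment, so fixed differences in baseline expression cancel. A rise can therefore indicate lost repression.

Go ahead with the standard analysis.

1. Keep the genes reliably expressed in the experiment, and estimate their fold changes using all replicates.
2. Compare the fold changes of conserved miR-122 targets with those of the other expressed predicted targets, using a Wilcoxon rank sum test.
3. Plot both cumulative distributions and give the difference in median log fold change.
4. Confirm that the shift is consistent across cultures, and that unrelated seed families and random sets do not move comparably.

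If the rise is selective, report that the inhibitor relieved miR-122 repression of its target mRNAs.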